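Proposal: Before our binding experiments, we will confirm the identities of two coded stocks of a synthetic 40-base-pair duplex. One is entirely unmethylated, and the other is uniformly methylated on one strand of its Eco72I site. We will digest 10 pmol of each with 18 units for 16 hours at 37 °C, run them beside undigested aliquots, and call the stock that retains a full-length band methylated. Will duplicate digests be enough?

Review: The number of replicates depends on the gap between the outcomes, and that gap rests on a small modification stopping an enzyme. Such blocks often leave some activity, which a long incubation turns into substantial product. At this dose and time, Eco72I cuts roughly half of a hemimethylated duplex, so anyone equating cleavage with unmethylated content would badly overestimate it.

Here, however, each stock is a single species, and you only need to tell which is which. The unmethylated band will disappear, while half of 10 pmol remains easy to see. Partial cutting cannot reverse that assignment. Duplicates are enough, so run the digests as proposed and label the stock with the surviving band as methylated.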